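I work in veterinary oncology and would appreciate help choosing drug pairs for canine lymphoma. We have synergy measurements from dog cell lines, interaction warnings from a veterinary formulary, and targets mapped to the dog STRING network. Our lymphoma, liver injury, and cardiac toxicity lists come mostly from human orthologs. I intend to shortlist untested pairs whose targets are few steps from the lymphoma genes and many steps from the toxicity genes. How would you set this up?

Drop the distance filter, because it could remove your best candidates. In human cancers, synergistic pairs without warnings tend to lie nearer both kinds of gene than antagonistic pairs with warnings. Ask which genes the targets preferentially reach.

Keep edges scoring above 400 and normalize the adjacency matrix to get W. Spread p₀ evenly over a pair's pooled targets, then repeat p ← 0.5Wp + 0.5p₀ until it settles. Remove the targets, sort the remaining probabilities, and retain genes above the point farthest from the line joining the curve's ends. Run positive-tailed preranked enrichment against separate lymphoma and toxicity sets of 5–500 genes.

Before shortlisting, compare normalized scores between your labeled groups with rank-sum tests, looking in both directions. You hope to see greater lymphoma enrichment in synergistic, unflagged pairs and greater liver enrichment in antagonistic, flagged ones. Cardiac scores, like neurotoxicity scores, can remain inverted, so check that list's overlap with the lymphoma genes.

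These directions may not transfer to dogs. Use only sets that behave as expected, confirm them on held-out pairs, and assess cardiac safety experimentally.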